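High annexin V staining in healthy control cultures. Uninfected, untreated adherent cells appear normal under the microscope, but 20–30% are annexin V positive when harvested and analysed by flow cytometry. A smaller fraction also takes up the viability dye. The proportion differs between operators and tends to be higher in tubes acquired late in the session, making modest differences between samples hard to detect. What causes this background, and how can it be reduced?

This pattern usually reflects membrane damage during harvesting, followed by deterioration while tubes wait. Healthy cultures should generally be below 5 to 10% positive.

1. Harsh detachment best explains the operator differences. Use Accutase or the shortest effective trypsin treatment, neutralise promptly, and avoid scraping or vortexing. Spin at 200 to 300 g for five minutes and resuspend gently. Wash out EDTA, because annexin binding requires calcium.

2. Prolonged time in binding buffer explains the late tubes. Stain small, staggered batches for 15 minutes at room temperature, then hold on ice and acquire within about 30 minutes. Randomise sample order so that drift cannot mimic a treatment effect.

3. Excess reagent or tight gates can inflate the remainder. Titrate annexin V using untreated and staurosporine-treated cells, compensate with single stains, and exclude debris and doublets.

To separate these, have two operators harvest sister wells, then read each sample immediately after staining and 30, 60 and 90 minutes later. An initial gap implicates harvesting, while a rise implicates waiting. Also stain and image an undetached well. If that is positive too, check for overconfluence and mycoplasma.

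In real experiments, pool floating cells with the harvest so that you retain true deaths. If your line cannot tolerate detachment, switch to annexin V imaging in the plate.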